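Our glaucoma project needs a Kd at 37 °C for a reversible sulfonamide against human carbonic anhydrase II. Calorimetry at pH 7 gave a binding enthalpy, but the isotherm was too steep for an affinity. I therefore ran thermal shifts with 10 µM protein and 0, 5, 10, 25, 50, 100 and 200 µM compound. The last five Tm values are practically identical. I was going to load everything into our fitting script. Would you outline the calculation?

Loading everything could make your compound look an order of magnitude weaker than it is. The script expects Tm to rise beyond saturation, whereas yours stops at 1:1, possibly because the complex dissociates too slowly during heating. With Tm unchanged, each increase in free ligand is read as a proportionally larger Kd. Pin the fit at the stoichiometric point instead.

1. Measure how much of your protein is active, because the answer depends on it. Fill in the range from 5 to 20 µM compound to find where saturation begins.

2. Confirm that the bend lies at one equivalent. A much later bend may reflect solubility, and this treatment would not apply. It is also unsuitable for covalent inhibitors. If Tm turns out to keep rising, fit all doses normally.

3. Take T₀ from the ligand-free wells and Tm from the first saturated dose. Fix the unfolding enthalpy ΔHu and heat capacity change ΔCp, and calculate in kelvin and molar units:

   ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

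   Ku = exp(−ΔGu/(R·Tm))

   Kd(Tm) = Lt/(Ku − 1) − Pt/(2Ku)

   Here Lt and Pt are the total compound and protein in that well. Keep the higher doses on the graph only.

4. Use your binding enthalpy to reach Tr = 310.15 K:

   Kd(Tr) = Kd(Tm) exp[(ΔHb/R)(1/Tr − 1/Tm)]

5. Titrate again at pH 5, where sulfonamides bind less tightly, using parameters appropriate to that pH.

6. Correct both results with the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz):

   Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

   Intrinsic values within roughly a factor of two support the estimate. A wider gap leaves it unconfirmed.

7. Return to the calorimeter near pH 10, where binding should be nanomolar, and compare that intrinsic constant too. This matters because the procedure has narrow support, its kinetic explanation is untested, and matching melts show only consistency.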